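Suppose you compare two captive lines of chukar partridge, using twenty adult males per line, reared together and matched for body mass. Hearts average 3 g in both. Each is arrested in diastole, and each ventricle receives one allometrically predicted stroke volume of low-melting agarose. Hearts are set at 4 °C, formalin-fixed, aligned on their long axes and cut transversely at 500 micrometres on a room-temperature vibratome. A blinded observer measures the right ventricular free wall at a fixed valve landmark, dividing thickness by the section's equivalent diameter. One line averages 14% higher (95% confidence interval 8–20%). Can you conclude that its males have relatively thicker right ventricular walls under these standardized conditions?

The interval sits well clear of zero, so if this result misleads me, the likely cause is something systematic between the lines. Shared rearing, the same sex and matched body mass remove the obvious candidates. Diastolic arrest controls contraction, and blinding controls the observer's expectations.

Filling is my strongest suspect, because a thin right ventricular wall gets thinner as it stretches. An allometric prediction could miss the true stroke volume of a chukar. But body and heart masses match, so both lines receive essentially the same volume in the same amount of tissue, and the dosing error is shared. Their chambers might differ in natural capacity or compliance, so equal volumes need not mean equal pressures. That would matter for a claim about thickness in life, but this claim concerns thickness at a standardized filling.

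Could the support fail during cutting? Low-melting agarose, once set, remelts only at around 65 °C, so it stays solid at room temperature. Formalin can shrink tissue, but both groups are treated alike, and uniform shrinkage cancels in the ratio. Oblique or mismatched sections could inflate thickness, particularly near the muscular right atrioventricular valve of birds. Long-axis alignment and a fixed landmark address that, and obliquity alone would need a tilt approaching 30 degrees in one line to yield 14%.

I also wonder about the denominator. With identical walls, the higher line would need a diameter about 12% smaller, meaning about 23% less sectional area. At equal heart mass and filling, that implies hearts roughly 30% longer, or a similarly conspicuous change in taper. That is a strained explanation, and a modest shape contribution would still be part of relative thickness as defined.

I see little risk that the preparation created this difference. Yes, males of that line have relatively thicker right ventricular free walls at this landmark under these conditions, by about 14%, with an interval of 8–20%.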